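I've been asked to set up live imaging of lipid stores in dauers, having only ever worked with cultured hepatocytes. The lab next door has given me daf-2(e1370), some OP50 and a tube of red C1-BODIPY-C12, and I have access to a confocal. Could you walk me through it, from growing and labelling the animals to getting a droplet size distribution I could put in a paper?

The key difference from hepatocytes is that dauers don't feed, so you must label them beforehand.

1. Maintain the strain at 15°C on NGM agar seeded with OP50.
2. Spread dye over the lawns to about 1 µM in the agar, and dry them in the dark.
3. Let about 20 adults lay eggs there for three hours, then remove them. Include an undyed plate for autofluorescence.
4. Grow at 25°C until about 48 hours after hatching, keeping this time constant. Dauers are thin and dark, and survive 30 minutes in 1% SDS (test spare animals).
5. Rinse in M9 buffer and mount on 10% agarose with 0.1 µm polystyrene beads, since anaesthetics act slowly on dauers. Image within 30 minutes.
6. Using a 60x or 63x objective and 561 nm excitation, collect 570 to 620 nm with 100 nm pixels and 0.3 µm steps. Keep the region and settings constant, avoiding saturation. Add a 405 nm channel to identify autofluorescent gut granules (lysosome-related organelles).
7. Segment in Fiji with a threshold and 3D watershed, and check the masks by eye. Keep the bright, round objects: in newly formed daf-2 dauers they're mostly droplets, although gut granules are brightest in late non-dauer larvae. Diameters below about 0.5 µm are unreliable.
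8. Measure 10 to 15 worms in each of three independent experiments. Plot the distributions, but run statistics on worm or experiment summaries.

For the paper, confirm that the pattern persists in matched daf-2; glo-4 dauers, which lack gut granules, and recheck for older dauers. If it disappears or labelling is patchy, stain fixed animals with BODIPY 493/503 instead.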